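What does a sensible filter throw away? I've been reading about tiny proton currents in fragile immune cells from tumours. Electrical leak distorts the voltage at which these currents appear to change direction, so acceptance standards designed for large currents would probably reject many valid recordings.

A second example concerns gut bacteria sorted with a sugar-binding protein. Analysts often delete species undetected in the starting sample, although sorting can lift rare, real binders into view. Both filters demand something that conspicuous positives have and a particular class of true positives lacks.

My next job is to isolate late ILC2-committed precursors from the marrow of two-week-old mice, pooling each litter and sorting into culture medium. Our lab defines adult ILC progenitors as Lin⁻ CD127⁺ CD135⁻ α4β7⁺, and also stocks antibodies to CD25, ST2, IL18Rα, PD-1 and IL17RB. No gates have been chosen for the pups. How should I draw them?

Borrowing our definition would make one stage's appearance the entry requirement for another, and cells that have changed would be lost together. In adults, α4β7 declines as IL17RB comes on, so late precursors fall below the cutoff much as small currents and rare bacteria do. IL18Rα stays through commitment and goes only after ST2 appears. I suspect that pups are similar, in which case I'd send most of my targets to waste. Unlike deleted sequence records, they couldn't be retrieved.

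I'll therefore start with Lin⁻ CD127⁺ CD135⁻ cells at every α4β7 level, select ST2⁻ IL18Rα⁺, and collect PD-1⁻ IL17RB⁺, using fluorescence-minus-one controls. To validate this in pups, I'll compare their α4β7 profile with adult marrow and culture the sorted cells on OP9-DL1 with 20 ng/ml IL-7 and 50 ng/ml SCF. If the gates transfer, most progeny should be CD25⁺ ICOS-high ILC2s after five days.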